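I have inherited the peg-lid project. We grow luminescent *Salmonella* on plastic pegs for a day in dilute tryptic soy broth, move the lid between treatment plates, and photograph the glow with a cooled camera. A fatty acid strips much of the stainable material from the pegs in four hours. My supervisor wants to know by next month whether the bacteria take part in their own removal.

I need the cells switched off, still attached, and able to restart. Sodium azide can do that, but growth on a peg is still an established biofilm. A storage-buffer dose could leave it responsive, and I would then wrongly credit the fatty acid with dissolving the matrix. I should expect something near 6% (w/v) for 2 hours. That estimate is thinly supported and surfaces may differ, so my pegs get their own titration.

First I will fill a plate with azide from 0.5 to 10% in our broth, plus wells without any. The 6% solution takes 0.60 g in a final 10 mL, enough to kill someone, so weighing happens in the hood. With day-old pegs immersed at 30°C, I will image every 15 minutes overnight at fixed camera settings. I want the smallest dose and briefest pretreatment that leave pegs as dark as sterile ones for the length of the experiment.

Next I will pretreat fresh lids and move them into fatty acid with azide, vehicle with azide, fatty acid alone, and vehicle alone. The first two stay at full strength, or the cells will wake up. Pegs leaving azide need a rinse to limit carryover. I will harvest at 2 and 4 hours while a duplicate under the camera confirms darkness with the fatty acid present.

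Everything gets washed before crystal violet, because azide must never meet our acetic acid. Percent remaining is 100 times the treated absorbance divided by its matched vehicle absorbance, both blank-corrected.

Provided azide alone leaves the coating intact, detachment that pauses and then returns after washout implicates the cells. Detachment from dark pegs suggests metabolism is unnecessary. No detachment either way sends me back to check viability and activity on unexposed pegs. I will also include colony counts and equimolar sodium chloride, 5.4% if I settle on 6%, since this is a heavy salt load.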